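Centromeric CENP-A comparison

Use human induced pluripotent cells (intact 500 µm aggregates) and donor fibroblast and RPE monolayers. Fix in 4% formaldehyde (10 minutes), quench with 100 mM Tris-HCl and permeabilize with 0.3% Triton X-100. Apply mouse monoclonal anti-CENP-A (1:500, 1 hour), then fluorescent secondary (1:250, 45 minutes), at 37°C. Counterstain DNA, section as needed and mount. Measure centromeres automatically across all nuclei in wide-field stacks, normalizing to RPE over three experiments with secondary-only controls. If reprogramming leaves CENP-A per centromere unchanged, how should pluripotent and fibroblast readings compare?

The comparison assumes that antibodies reach centromeres equally in all samples. In a monolayer, they travel a few micrometres. In the aggregates, which are stained before sectioning, they must travel up to 250 µm. With a rough IgG diffusion coefficient of 1–10 µm²/s in fixed, permeabilized tissue, the characteristic time, radius squared divided by diffusivity, is about 2–17 hours. The incubations last only 60 and 45 minutes. Binding slows entry further, because a primary at roughly 10 nM is consumed by antigen at comparable or higher concentrations as it advances.

Strong staining is therefore likely only in the outer few cell layers. Even a well-stained shell 50 µm deep would leave about half the aggregate's volume understained. Measuring all nuclei includes those dim centromeres, while automatic detection may silently discard the faintest. RPE normalization cannot correct a loss absent from monolayers, and secondary-only controls reveal background rather than missing signal.

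Stem cell centromeres might also mask the epitope at the molecular level. That would need a substantial, cell-type-specific difference in packing or cross-linking around CENP-A. Nothing here suggests one, and pluripotent chromatin is generally more open, so it is much less likely to matter than the difference in sample thickness.

With CENP-A truly unchanged, the pluripotent cells should nevertheless read lower and more variably than fibroblasts, with a bright rim and weak or missing foci inside, falsely suggesting loss on reprogramming. The cells should be grown as monolayers or dissociated and attached before fixation, or all samples should be sectioned before staining and processed alike. Readings should then be approximately equal at matched cell-cycle stages. Plotting intensity and foci per nucleus against depth would expose the artefact in existing aggregates.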